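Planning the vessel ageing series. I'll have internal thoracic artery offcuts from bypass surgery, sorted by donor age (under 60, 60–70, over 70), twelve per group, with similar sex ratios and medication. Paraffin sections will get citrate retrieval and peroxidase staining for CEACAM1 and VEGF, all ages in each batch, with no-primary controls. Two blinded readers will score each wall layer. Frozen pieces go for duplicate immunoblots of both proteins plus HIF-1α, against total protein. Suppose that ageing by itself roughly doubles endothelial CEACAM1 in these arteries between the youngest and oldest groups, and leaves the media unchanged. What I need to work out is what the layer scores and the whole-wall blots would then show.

If this series gave a wrong answer despite clean controls, one place to look would be donor selection, since neither no-primary sections nor total-protein normalization can distinguish ageing from disease. Plaque or inflammation could raise CEACAM1 through endothelial activation and infiltrating leukocytes. To mimic or mask a doubling, however, disease would have to be substantial and unevenly distributed by age. The internal thoracic artery is notably resistant to atherosclerosis, even in bypass patients, and all groups share the surgical indication and similar medication. Mild intimal thickening is plausible and would be visible in the sections, but it is unlikely to overturn the result.

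The other place to look is homogenization, which merges the layers. A flat blot could be misread as contradicting the staining. What matters is the endothelium's share of the wall's CEACAM1, rather than its small share of total protein. If it supplies 80% in the youngest group, doubling gives a 1.8-fold rise; at 50%, the rise is 1.5-fold; at 10%, it is only 1.1-fold. Vascular CEACAM1 is mainly endothelial, with little expected in smooth muscle, so severe dilution is the less likely case, although the band may be faint.

The layer scores should therefore show endothelial CEACAM1 increasing with age, with the middle group probably intermediate and the media unchanged. Ordinal peroxidase scores will show the direction without reproducing the twofold ratio. The blots should show a rise of less than twofold, roughly 1.5-fold, depending on non-endothelial signal. The supposition does not determine what VEGF or HIF-1α will do.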